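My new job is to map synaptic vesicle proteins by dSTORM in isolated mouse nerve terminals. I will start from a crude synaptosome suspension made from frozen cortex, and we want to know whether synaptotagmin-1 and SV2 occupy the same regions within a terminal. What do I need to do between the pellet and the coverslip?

I need single terminals, and formaldehyde clumps them even when brief, cold and quenched. The crosslinker EGS adds no clumps, at least by eye. I'll use 2–2.5 mM in PBS for 10 minutes, quench with glycine, and capture on positively charged glass.

Terminals also stick together unfixed, which neither diluting nor comparing with unfixed material would rule out. So I'll spin sparingly, work promptly, and combine two separately dyed aliquots before processing. If particles carry both dyes, I'll trim the handling and retest before mapping anything.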